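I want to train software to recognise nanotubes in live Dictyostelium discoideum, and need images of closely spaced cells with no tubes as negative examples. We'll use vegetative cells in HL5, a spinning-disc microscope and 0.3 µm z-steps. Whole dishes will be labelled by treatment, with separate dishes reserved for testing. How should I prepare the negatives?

Best answer: Leakage between training and test images is the common worry, and your reserved dishes deal with it.

The weak point is letting a treatment certify that a structure is absent. Stripping out a building material doesn't guarantee that, since something else may hold the structure up.

If you chose latrunculin to strip out F-actin, your negatives would be your richest source of tubes, and the software would learn to ignore them. In Dictyostelium, 10 µM latrunculin B raises their number roughly 25-fold, possibly with microtubules as support. They also appear in 5 µM latrunculin A.

Treat the negative dishes with 50 µM cytochalasin D for 20–60 minutes at 22 °C, and image with the drug still present. It leaves no detectable tubes even when combined with latrunculin B. Before labelling the dishes, inspect about 1,000 cells by hand in brightfield or with a fresh membrane stain, confirming that you find tubes with latrunculin B alone and essentially none once cytochalasin is included.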